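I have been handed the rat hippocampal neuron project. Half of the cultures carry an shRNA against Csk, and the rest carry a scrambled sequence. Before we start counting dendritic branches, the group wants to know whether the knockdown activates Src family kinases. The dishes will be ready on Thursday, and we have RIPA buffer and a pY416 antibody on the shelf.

Csk works mainly at the plasma membrane, so unaffected internal kinase could swamp the response in a whole lysate. I will label intact cells with cold sulfo-NHS-biotin, quench, and lyse in 1% Triton. SDS must stay out, because the unlabeled kinases have to remain attached to surface proteins. After saving some input, I will capture on streptavidin and calculate pull-down pY416 divided by input pY416. A higher ratio than in paired controls, with steady input, supports local activation. The evidence comes from mouse cortical neurons, so I will pilot this first.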